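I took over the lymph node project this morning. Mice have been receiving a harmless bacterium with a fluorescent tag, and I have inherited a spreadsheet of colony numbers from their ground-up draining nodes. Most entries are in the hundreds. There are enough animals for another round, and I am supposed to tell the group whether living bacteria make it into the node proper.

What actually went into the grinder? It received the node, its capsule and whatever lymphatics clung on. Those outer parts alone could give me hundreds of colonies, even a thousand, and I doubt neater dissection would solve that. I can trust the spreadsheet for viability, but I need pictures for position.

Grinding destroys the anatomy and fixing kills the bacteria, so I'll split the next round between the two. I'll leave the imaging nodes untrimmed, section them at several depths, and stain with B220, CD3 and DAPI. A few mice will get untagged bacteria as a signal control.

Picking attractive fields would hide the distribution. I must tile whole sections and put every intact bacterium into one of four bins: surrounding tissue, capsule or subcapsular sinus, B zone, or T zone. For each mouse I'll calculate (B + T) / total.

If plates grow but everything lies around the rim, I can claim only drainage. Little is known about how large that outer share is across species, so my own counts must settle it.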